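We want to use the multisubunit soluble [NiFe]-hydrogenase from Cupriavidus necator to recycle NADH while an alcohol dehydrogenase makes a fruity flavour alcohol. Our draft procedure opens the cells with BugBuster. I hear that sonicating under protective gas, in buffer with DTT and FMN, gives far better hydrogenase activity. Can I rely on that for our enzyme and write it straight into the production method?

Large activity differences can originate while cells are being opened. The [FeFe] enzyme HydABCD emerges from B-PER purifiable but nearly inactive, whereas the procedure you describe gives upwards of forty times more dye activity. That benefit need not carry over to a [NiFe] enzyme or another cocktail. Indeed, HydA1 and CpI do well in strictly anaerobic BugBuster with dithionite.

Halve a pellet and put one portion through your draft method. Suspend the other, at 10 mL per litre of culture, in 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Add lysozyme and DNase I, then sonicate for 40 minutes at 20% amplitude, with equal 5-second bursts and pauses. Give both portions nitrogen-saturated buffers and argon flushing from pellet to extract.

Compare the cleared extracts for hydrogen-driven benzyl viologen reduction per milligram, against nitrogen blanks. Measure NAD reduction too, since your process depends on it. Change to sonication if BugBuster is clearly worse, and otherwise retain BugBuster and verify activity after purification.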